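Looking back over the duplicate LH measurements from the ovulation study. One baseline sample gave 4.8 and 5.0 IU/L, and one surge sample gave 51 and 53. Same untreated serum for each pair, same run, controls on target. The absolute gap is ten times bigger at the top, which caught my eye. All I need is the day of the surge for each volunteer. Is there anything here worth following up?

No, there's nothing to follow up. Both pairs agree well:

- The baseline pair differs by 0.2 IU/L on a mean of 4.9, or about 4.1%.
- The surge pair differs by 2 IU/L on a mean of 52, or about 3.8%.

Across most of an immunoassay's working range, scatter grows roughly in proportion to concentration, so ten times the gap at ten times the level is what I'd expect. Each pair has a CV just under 3%, which is ordinary for LH, and the controls were on target.

The rise from about 5 to 52 IU/L dwarfs that scatter, so it makes no difference which replicate I use. I'll average the duplicates, apply the study's surge definition the same way for every volunteer, and get on with assigning the days.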